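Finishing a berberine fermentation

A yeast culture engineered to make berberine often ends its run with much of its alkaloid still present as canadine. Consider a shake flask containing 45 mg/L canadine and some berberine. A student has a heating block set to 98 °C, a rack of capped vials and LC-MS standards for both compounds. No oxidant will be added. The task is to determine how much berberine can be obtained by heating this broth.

Heat until berberine levels off, allowing about 36 hours. Canadine is a poor guide because its signal vanishes at the first step of a four-electron oxidation. Most can be gone by four hours, yet continuing to 36 hours can give about four times more product. The missing material probably waits in partly oxidized forms, although this explanation is inferred.

First measure canadine (S0) and berberine (P0) in unheated broth, in molar units, and calibrate berberine up to S0 + P0. Heat replicate capped aliquots with equal air headspace, measuring canadine (S) and berberine (P) at 0, 4, 12, 24, 36 and 48 hours.

At each time, calculate net yield as (P − P0)/S0, which excludes berberine the culture had already made. Treat the deficit, S0 − S − (P − P0), as potential product while berberine is still rising. Stop when samples many hours apart show no gain beyond replicate error.

Net yields range from about a third to about 80% across labs and broths, so measure your own, and repeat the series whenever the vessel, aeration, medium or temperature changes.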